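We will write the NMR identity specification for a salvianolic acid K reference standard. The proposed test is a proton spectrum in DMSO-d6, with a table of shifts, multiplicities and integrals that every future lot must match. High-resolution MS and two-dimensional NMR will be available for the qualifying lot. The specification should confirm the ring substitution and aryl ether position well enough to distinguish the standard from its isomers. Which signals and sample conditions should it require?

The table will be fixed only when every carbon-bound proton is accounted for. Copying peaks from the first spectrum could write an incomplete count into every future release. In the related salvianolic acid O, an aromatic proton and an oxymethine proton go undetected in DMSO-d6, probably through broadening, and appear as broad singlets once D2O is added. Without them, a trisubstituted ring can pass for tetrasubstituted. Acid K gives a full count in DMSO-d6 containing D2O, with a broad oxymethine signal. It may or may not need the addition, so qualification will proceed as follows.

1. Calculate the target from the MS formula: expected C–H equals total H minus alcohol, phenol and COOH hydrogens.

2. Record the qualifying lot in DMSO-d6. Normalise to a resolved one-proton signal and total the C–H integrals, excluding solvent and exchangeable peaks.

3. If the total is low, add a few microlitres of D2O to the same tube, note the volume, and reacquire with identical settings. Overlay the spectra and recount, including every new peak however broad. No ring will be assigned before this step is settled.

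4. Assign the carbons. Take any shifts absent from the ¹³C spectrum from HSQC and HMBC, starting at room temperature. Remaining gaps can be pursued at 328 K, without assuming that warming will improve matters.

5. Connect the units by HMBC and confirm the ether position by NOESY, using any recovered protons. In acid O, these supply the cross-peak that locates the linkage.

6. Build the acceptance table from the complete spectrum, describing broad signals as broad so that analysts do not dismiss them as impurities.

If plain DMSO-d6 accounts for the formula, we will specify it. If the full count requires D2O, we will make the recorded addition mandatory and require the recovered signals in every lot.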